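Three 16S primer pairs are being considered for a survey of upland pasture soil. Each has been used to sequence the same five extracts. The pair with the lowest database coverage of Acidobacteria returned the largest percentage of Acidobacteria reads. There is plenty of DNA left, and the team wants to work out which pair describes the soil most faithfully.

Begin with N gene copies, of which taxon i holds a fraction pᵢ. After aᵢ-fold amplification, it has Npᵢaᵢ copies. Sequencing samples the pooled product, so its expected read share is rᵢ = pᵢaᵢ/Σ(pⱼaⱼ).

The denominator is the community's mean amplification, ā. Hence rᵢ/pᵢ = aᵢ/ā.

Database coverage appears nowhere in this result. It counts reference sequences passing a cutoff, so it cannot fix which side of one the ratio falls on. Acidobacteria could exceed the mean if local lineages match well or competitors match worse.

To find the ratio, estimate pᵢ independently. Run group-specific and total-bacteria qPCR on those five extracts, and divide group copies by total copies. Compute rᵢ/pᵢ for Acidobacteria and the other dominant groups under each pair. Favor pairs whose ratios stay near one, counting excesses and deficits beyond replicate scatter as errors.

Compare these ratios with both weighted scores and simple mismatch totals. The totals may predict better, though evidence is sparse. Because qPCR also uses primers, check consequential disagreements by shotgun sequencing.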